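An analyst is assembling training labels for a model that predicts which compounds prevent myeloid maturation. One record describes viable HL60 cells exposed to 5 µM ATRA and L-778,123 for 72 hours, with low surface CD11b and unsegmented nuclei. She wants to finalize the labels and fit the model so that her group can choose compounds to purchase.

A CD11b signal requires gene expression plus delivery to the membrane. Lobulation requires differentiation plus nuclear remodeling. L-778,123 impairs remodeling and apparently delivery, so both signals can vanish while differentiation continues. The label must therefore come from upstream, in Day 3 ITGAM, ITGB2 and JAML mRNAs. If these mirror ATRA alone and far exceed untreated and compound-only levels, label the record as differentiating. It also follows that removing the compound should uncover function. Confirm by washing out both agents at 24 hours, expecting surface markers and respiratory burst, although lobes remain absent.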